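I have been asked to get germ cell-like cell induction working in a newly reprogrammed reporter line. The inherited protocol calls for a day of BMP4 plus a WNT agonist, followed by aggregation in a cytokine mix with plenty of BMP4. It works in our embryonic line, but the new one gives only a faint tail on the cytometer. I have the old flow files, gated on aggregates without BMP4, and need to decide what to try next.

My first instinct is to add more BMP4. But these cells have already had it, together with WNT activation, and in some lines a second helping suppresses germ cell formation. That means the old "negative" sample might be the best one, and a gate drawn above it would hide the cells I want.

So I will start by regating against undifferentiated and reporter-free cells, collecting fresh data if those controls are missing. Then I will hold preinduction constant and aggregate at 0, 20, 60 and 200 ng/ml, giving zero as many replicates as the rest. I should not assume the curve rises before it falls.

On day 4, I will compare percentages and positive cells per aggregate, then check the winner for SOX17, TFAP2C, POU5F1, NANOS3 and reduced SOX2. If everything is poor, I will drop additives singly before increasing anything.

Support for this effect is narrow, so each clone needs its own repeated titration. If zero wins, I cannot call BMP dispensable, since the first day may have supplied enough.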